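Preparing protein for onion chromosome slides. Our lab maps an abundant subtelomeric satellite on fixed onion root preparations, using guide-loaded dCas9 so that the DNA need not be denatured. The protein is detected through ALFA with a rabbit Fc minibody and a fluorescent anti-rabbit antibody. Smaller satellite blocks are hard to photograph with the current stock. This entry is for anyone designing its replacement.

1. Put six ALFA tags on each end of dCas9. Antibody signal climbs almost proportionally from three to twelve total tags, so a cautious three per end loses about half.
2. Join the copies with five-residue glycine-serine linkers, but never trade copies for spacers, because short linkers add no measurable signal.
3. Avoid twelve per end, because labelling weakens and background rises.
4. Compare new and old stocks at equal concentration, checking spot brightness and background, because support for this layout comes only from a plant centromere repeat.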